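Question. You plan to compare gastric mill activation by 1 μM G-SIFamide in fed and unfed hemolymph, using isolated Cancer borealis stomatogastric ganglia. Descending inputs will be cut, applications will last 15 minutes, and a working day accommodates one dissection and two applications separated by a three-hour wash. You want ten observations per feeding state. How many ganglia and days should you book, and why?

Model answer. Spontaneous drive from upstream ganglia might seem a threat, but those inputs are cut. The tempting answer, ten days, counts a second stimulation as equal to a first, although exposure can weaken one response while leaving others intact. People repeating a social stress test may no longer brood afterwards, yet their hearts still speed up.

The gastric mill response is the vulnerable one here. One application in hemolymph nearly abolishes it for hours, by an unknown mechanism, while pyloric acceleration survives and falsely suggests recovery. Half the observations would be near zero, diluting any feeding difference even with balanced order.

I would book twenty ganglia and twenty days, plus spares. Each ganglion is randomized to one feeding state, exposed once and counted as one replicate. After discarding the first minute, I would score four 200-second segments, identifying the rhythm by inferior cardiac neuron bursts lasting at least one second, and compare rhythmic fractions between groups.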